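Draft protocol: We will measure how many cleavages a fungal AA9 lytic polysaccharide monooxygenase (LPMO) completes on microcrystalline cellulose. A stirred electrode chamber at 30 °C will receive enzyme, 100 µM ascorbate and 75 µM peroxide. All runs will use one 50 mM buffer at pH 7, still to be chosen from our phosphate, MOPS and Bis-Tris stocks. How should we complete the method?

Comments: Whichever stock you pick will vastly outnumber the reactants and never change. Under those conditions, a faint chemical influence can become a strong one and pass for a property of the sample. Plant microscopists can mistake weak antibody staining for a scarce target when their high-salt wash is probably weakening the binding.

Here the buffer could make the enzyme's capacity read low. Phosphate is the known offender: in some LPMOs it brings forward inactivation under peroxide and slows copper reduction about tenfold. The latter reduces yield only if re-reduction is limiting, which is more likely on poorly accessible cellulose.

1. Adopt MOPS as the reference, and compare the other two at matched pH and temperature.
2. Record whole curves, reporting initial rate and total turnover separately.
3. Test plateaus with leftover peroxide by adding fresh enzyme. A restart indicates inactivation.
4. Vary ascorbate over 25–800 µM. Suspect limiting reduction if the buffers diverge at the low end.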